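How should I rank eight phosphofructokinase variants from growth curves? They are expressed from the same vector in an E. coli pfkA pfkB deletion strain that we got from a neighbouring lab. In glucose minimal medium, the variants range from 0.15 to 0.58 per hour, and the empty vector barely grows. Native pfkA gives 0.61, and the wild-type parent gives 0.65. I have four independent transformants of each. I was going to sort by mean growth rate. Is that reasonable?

Yes, sort them by growth rate. Such rankings go wrong when a deletion strain has some other defect that holds all adequate enzymes, including the native one, far below wild-type growth. Your native rescue reaches 0.61/0.65, or about 94% of the parent's rate, so that problem is absent. The variants also spread out well, and there is no reason to rebuild the strain.

For each culture, subtract the blank and fit ln(OD) against time over the exponential phase. Average the four slopes for each variant and report a confidence interval, treating the transformants as your replicates. Divide by the pfkA mean if you want a relative score. Where the difference between neighbours is within experimental error, report their order as unresolved.

Describe the result as the ability to support growth from this vector in this medium. Growth need not be proportional to catalytic activity, especially near the wild-type rate, and the order could change at another copy number. You can then take your leading variants forward as planned.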